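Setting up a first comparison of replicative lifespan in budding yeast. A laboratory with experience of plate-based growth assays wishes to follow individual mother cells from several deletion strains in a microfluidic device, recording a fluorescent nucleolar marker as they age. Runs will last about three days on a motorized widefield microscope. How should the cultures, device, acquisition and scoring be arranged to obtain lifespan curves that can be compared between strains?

Run wild type alongside the deletions every time, in separate channels, with identical markers and backgrounds.

1. Keep cultures in log phase overnight in filtered synthetic complete medium with 2% glucose.
2. Use an established mother-trapping device at 30°C with continuous flow. Degas the medium, since bubbles ruin runs.
3. Acquire brightfield every 10 minutes with hardware autofocus, and dim fluorescence hourly. Include brightfield-only positions for every strain to detect phototoxicity, since a deletion strain may tolerate light less well than wild type.
4. Count buds blind, from first division to death, aiming for 100 mothers per strain across three runs, rotating channels.
5. Compare Kaplan-Meier curves by log-rank test, stratified by run. Censor escaped and surviving cells, and report losses, since retention depends on cell size.

Pilot wild type first, expecting a median near 25 divisions. Slow-growing or long-lived strains may need four or five days.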